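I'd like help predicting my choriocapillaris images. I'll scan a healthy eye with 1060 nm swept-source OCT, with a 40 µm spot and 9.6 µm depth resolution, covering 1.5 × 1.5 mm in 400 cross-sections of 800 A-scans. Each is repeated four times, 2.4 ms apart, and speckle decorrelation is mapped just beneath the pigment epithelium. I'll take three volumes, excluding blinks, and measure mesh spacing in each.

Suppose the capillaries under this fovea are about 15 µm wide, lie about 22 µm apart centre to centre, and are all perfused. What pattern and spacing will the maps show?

The outcome depends on what each stage does to a pattern with a 22 µm period. Capillaries 15 µm wide leave gaps of only about 7 µm. The 9.6 µm depth resolution helps isolate the layer but does nothing to separate neighbours laterally. Likewise, sampling at about 1.9 by 3.75 µm gives small pixels without sharpening the beam.

The 40 µm spot spans nearly two capillary periods, so it contains moving blood wherever it lands. Depending on how its width is defined, roughly a tenth or much less of the true pattern's contrast survives. The eye's aberrations and scattering in the pigment epithelium reduce that further. The 2.4 ms interval allows flowing blood to decorrelate substantially, so even a spot partly over a gap returns a strong flow signal. The expected underlying map is therefore almost uniformly bright.

The coherent light also produces speckle, and four repeats give only three consecutive comparisons, leaving large random fluctuations in estimated decorrelation. These should exceed the remaining capillary contrast. Dense sampling renders them as smooth, connected bright and dark patches, which thresholding or skeletonising readily turns into a mesh. Excluding blinks removes gross artefacts but leaves this texture. Its scale is set by the optics and processing, so three volumes could agree closely on a spacing that has no anatomical meaning.

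The maps will most likely show a nearly confluent flow sheet with granular, mesh-like mottling, at an apparent spacing of roughly 40 to 80 µm depending on filtering. They will not resolve the 22 µm network, and dark spots should not be read as unperfused areas. Registering the volumes should show that much of the fine pattern changes between them and fades on averaging. Measuring the true spacing requires a spot of roughly 10 µm or less, probably with adaptive optics, together with registered averaging.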